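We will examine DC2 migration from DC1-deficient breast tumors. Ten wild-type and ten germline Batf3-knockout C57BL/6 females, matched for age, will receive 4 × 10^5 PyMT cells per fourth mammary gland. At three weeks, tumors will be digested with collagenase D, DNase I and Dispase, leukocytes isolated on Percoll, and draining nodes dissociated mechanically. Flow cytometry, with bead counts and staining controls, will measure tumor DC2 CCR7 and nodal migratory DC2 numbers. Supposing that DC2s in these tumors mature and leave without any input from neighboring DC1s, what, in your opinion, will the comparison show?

If DC2s need nothing from DC1s, tumor DC2s should express similar CCR7 in both genotypes, and the draining nodes should contain similar numbers of migratory DC2s.

Because Batf3 is absent from every cell throughout life, one might ask whether the knockout alters DC2s directly and creates a difference anyway. For that to happen, DC2s would need Batf3 to develop, induce CCR7 or migrate. They do express it, but the strong developmental requirement lies in the DC1 lineage, where Batf3 sustains IRF8 expression. DC2s rely on other factors, notably IRF4, and populate tissues and nodes in these mice. A direct effect large enough to disturb these readouts is therefore unlikely.

The straightforward prediction holds. Knockout tumors will be severely depleted of DC1s, while DC2 CCR7 staining and absolute nodal migratory DC2 counts should be comparable to wild type, within mouse-to-mouse variation. DC2s will make up a larger percentage of migratory DCs simply because DC1s are missing, but the bead counts should show that their number is essentially unchanged.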